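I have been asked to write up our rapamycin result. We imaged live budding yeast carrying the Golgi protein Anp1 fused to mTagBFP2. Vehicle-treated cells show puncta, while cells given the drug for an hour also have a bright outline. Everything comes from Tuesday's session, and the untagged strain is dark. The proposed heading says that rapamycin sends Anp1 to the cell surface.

That heading has to wait. Many mTagBFP2 fusions give false plasma membrane signal in yeast, present in one experiment and absent in the next, so Tuesday's difference may be unrelated to rapamycin. The dark untagged strain excludes only autofluorescence. I will make an otherwise identical GFP fusion, image both strains with and without drug on at least three days, and score the fraction of outlined cells each day. If GFP also responds reproducibly, I can claim movement. If only mTagBFP2 outlines cells, I will report a probable tag artifact.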